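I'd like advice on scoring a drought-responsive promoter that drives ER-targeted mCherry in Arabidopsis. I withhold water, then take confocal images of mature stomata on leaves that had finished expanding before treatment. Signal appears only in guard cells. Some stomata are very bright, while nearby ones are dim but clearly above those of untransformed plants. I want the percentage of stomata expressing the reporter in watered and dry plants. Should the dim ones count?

Count them. Dim cells can mislead when free mCherry from an ER-targeted construct reaches them through plasmodesmata, giving nuclear and cytoplasmic signal without local expression. You are scoring mature guard cells, which lack functional plasmodesmata, so a bright stoma cannot supply a dim one that way.

Keep the imaging settings constant, set a threshold from untransformed guard cells, and divide the number of positive stomata by the total examined. Calculate one percentage per plant, then compare the watered and dry groups with plants as your replicates.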